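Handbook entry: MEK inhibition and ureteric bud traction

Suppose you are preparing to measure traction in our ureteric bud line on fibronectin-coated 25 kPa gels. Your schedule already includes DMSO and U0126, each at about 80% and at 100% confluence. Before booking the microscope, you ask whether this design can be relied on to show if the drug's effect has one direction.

Yes, this design works to expose a reversal. Expect treated cells to fall below controls at 80% and exceed them at 100%, with control traction nearly threefold lower in closed sheets and treated traction flat.

1. Run all four conditions together with equal culture and dosing times, so that run differences cannot pass for coverage effects.
2. Analyze open and closed fields separately, because pooling can cancel opposite effects.
3. Graph absolute traction, because ratios conceal which group shifts.
4. Report both comparisons, since each describes only its own state.

Book the session as planned.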